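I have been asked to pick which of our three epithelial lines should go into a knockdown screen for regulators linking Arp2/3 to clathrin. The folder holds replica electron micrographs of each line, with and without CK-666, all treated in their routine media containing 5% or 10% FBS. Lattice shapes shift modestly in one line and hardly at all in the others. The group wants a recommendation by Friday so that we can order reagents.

I can't rank these lines yet. With that much serum, branched actin largely persists under CK-666, so a weak responder may simply be poorly inhibited. I'll first measure how often lattices touch branched networks in these images. If that is still common after treatment, I cannot rule the line out.

The rerun would need about 18 hours at 0.1% FBS, then 200 µM drug for 4 hours without raising serum. Each line gets its own starved vehicle control, as starvation also shifts lattice shape. I'll choose once the new micrographs confirm branch loss.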